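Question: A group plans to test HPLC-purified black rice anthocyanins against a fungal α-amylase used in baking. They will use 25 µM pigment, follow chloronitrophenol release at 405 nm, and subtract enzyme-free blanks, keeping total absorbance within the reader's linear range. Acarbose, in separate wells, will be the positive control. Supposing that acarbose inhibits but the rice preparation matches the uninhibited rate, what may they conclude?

Model answer: A dark pigment might saturate the detector, but working within the linear range excludes that. The remaining weakness is that product is measured in a different mixture in the test wells than in any control. If an ingredient of that mixture increases the signal from the product, less product can give the same reading. Controls can expose this only if they contain both the sample and a known amount of product.

The blanks here lack chloronitrophenol, and the acarbose wells lack rice pigment. Neither would reveal an exaggerated rate, so the group could mistake a modest inhibitor for an inactive one.

They may conclude only that this assay detected no inhibition. Anthocyanins from black carrot, even when HPLC-purified, can raise apparent product release enough to cancel roughly 10–25% inhibition. Enhanced absorbance due to co-purified compounds is one possible explanation. Laboratories report mixed results, and the effect may not extend to rice, so it must be checked directly.

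Before assigning potency, they should obtain a rate that does not depend on light. In a calorimeter at 37 °C, they should inject enzyme once into about 1 mM substrate, with and without 100 µM pigment, starting near 5 nM enzyme and adjusting until inhibited runs finish. Lower initial power and a later return to baseline, with similar total heat, would indicate inhibition. If this also appears at 25 µM, where absorbance shows none, they should rank the preparation by calorimetry.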